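# PyRate's Gibbs sampler can look settled and then jump when Gamma preservation heterogeneity (-mG) is on

When a fossil dataset is too large for PyRate's default Metropolis-Hastings sampler to converge, Gibbs sampling offers a faster way to estimate origination and extinction times. Adding -mG seems natural, since preservation varies among lineages. On some datasets, however, this combination gives posterior values that occasionally jump, even after many iterations. Adding -mG also weakens agreement between the two samplers, although their estimates remain comparable.

A less certain symptom is that age-randomised replicates can each look stable yet give very different preservation rates. Slow mixing in the more complex model may explain both the jumps and this disagreement, but that isn't proven, and the disagreement could instead reflect sensitivity to the sampled ages.

The instability occurs in PyRate v3 with some large genus-level brachiopod and bivalve datasets. Don't assume that smaller datasets, species-level data, other clades or other versions are safe. Where Metropolis-Hastings converges, using it with -mG remains appropriate.

1. Run Gibbs sampling without -mG, and start there for similar datasets too. Preservation rates and origination and extinction times are then almost identical to Metropolis-Hastings estimates, a closer match than with -mG.

2. For a setup that works, make ten age-randomised replicates, choose the preservation model with -PPmodeltest, and set -pP 1.5 0 for the time-variable Poisson model. Run 10 million iterations with 10% burn-in, extending until effective sample sizes exceed 200.

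3. Before pooling, inspect whole traces for late jumps and overlay the replicates' preservation rates bin by bin. If they differ greatly, rerun the two most different replicates with new seeds on unchanged ages. Chains that disagree on identical ages have not converged, however flat their traces look.

4. To obtain finer diversification rates than Gibbs sampling gives, extract mean origination and extinction times with -ginput, run LiteRate for 200 million iterations, and pool the replicates after burn-in. LiteRate can fail when some time bins have no fossils, so keep the Gibbs rates in that case.

5. State that the model ignores preservation differences among lineages. Agreement between samplers does not establish accuracy when those differences are real. If they are central to your question, first try -mG with Metropolis-Hastings on smaller subsets.

When your dataset needs Gibbs sampling, leave -mG off unless long independent runs with it agree.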